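A cell biologist would naturally assume that a mutant protein which fails to reach membranes has lost the ability to go there. Yet a form of the autophagy protein LC3 that cannot be linked to lipid may stay diffuse in stimulated normal cells and still gather into spots in cells unable to lipidate any LC3. Possibly the lipidated protein ordinarily crowds it out. In general, how well a binder seems to work can depend on what else wants its place.

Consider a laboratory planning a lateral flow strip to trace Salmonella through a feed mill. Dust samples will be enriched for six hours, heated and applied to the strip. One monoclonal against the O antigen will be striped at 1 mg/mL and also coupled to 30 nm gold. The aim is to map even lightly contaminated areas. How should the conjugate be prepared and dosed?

The design contains two binders with a single destination, and the more room one occupies, the poorer the other will appear. The striped antibody is in the mutant's position, able to bind but liable to find the places taken. The conjugate, which meets the antigen first, resembles the favored lipidated protein. If it covers too many epitopes, light contamination will vanish from the map.

When one monoclonal captures and detects, raising either antibody per particle or conjugate per strip can weaken the line. Whether it will cannot be deduced, and laboratories differ. Some viral strips do best at an optical density near 0.5, while limited evidence for Salmonella shows gains until background intervenes at 4–6. Neither figure should simply be borrowed.

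Establish by salt challenge the lowest loading that stabilizes the gold. Prepare washed conjugates at 0.5, 1, 1.5 and 2 times this value, and test equal volumes of each across optical densities of 0.5–8. Include duplicate blanks and weak positives in dust enrichment broth, and select the stable pairing that gives the strongest line while the blanks stay clean.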